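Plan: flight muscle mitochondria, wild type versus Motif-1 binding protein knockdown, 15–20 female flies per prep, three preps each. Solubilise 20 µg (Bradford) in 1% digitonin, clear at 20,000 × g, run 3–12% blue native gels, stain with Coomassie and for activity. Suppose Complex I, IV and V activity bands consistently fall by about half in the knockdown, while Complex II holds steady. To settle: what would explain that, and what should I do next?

Let's start with what separates these complexes. I, IV and V contain mitochondrially encoded subunits and need elaborate assembly, while II is entirely nuclear encoded. A selective fall makes biological sense, but we should check whether handling could imitate it.

Could we simply have loaded less? Bradford counts contaminating myofibrillar protein too, so equal protein needn't mean equal mitochondria. But we would need about half as much mitochondrial material in every knockdown prep, and Complex II should then fall with the rest. Provided its stain isn't saturated, loading is a poor explanation.

Digitonin does more than release complexes. It preserves supercomplexes, and its extraction efficiency depends on the ratio of detergent to membrane, with the spin discarding whatever stays insoluble. Abnormal mitochondria might lose more of their large complexes to that pellet. With matched protein and volumes, though, 1% in a typical 20 µl gives about 10 g per gram of protein, which is ample. A twofold extraction artefact is unlikely, although protein already aggregated in the fly would pellet and be part of the phenotype.

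Coomassie in the running buffer can also dampen activity staining, particularly for IV and V. Both genotypes share that exposure on one gel, however, so it should cost us sensitivity without creating this difference.

Our likeliest reading is a real reduction in assembled, active I, IV and V. Motif-1 binding protein is a nuclear transcription factor, so we suspect reduced expression of subunits, assembly factors or the machinery for mitochondrial gene expression. Next, we compare activity with Coomassie or native immunoblot signal, summing free and supercomplex bands. If both halve, we have fewer complexes, whereas preserved protein would suggest impaired catalysis. We then blot subunits in total, soluble and pellet fractions, and measure mtDNA copy number and nuclear and mitochondrial transcripts. A second RNAi line or rescue establishes specificity, and respirometry shows the functional cost.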